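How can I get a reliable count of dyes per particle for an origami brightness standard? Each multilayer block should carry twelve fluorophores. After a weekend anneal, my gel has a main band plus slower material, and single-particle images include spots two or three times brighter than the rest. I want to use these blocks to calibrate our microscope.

Those bright spots may be multimers, which would inflate your calibration. Prolonged annealing appears to encourage them, since folding itself may take only 1–4 hours. Using unlabelled staples, follow scattering near 350 nm while cooling from 67 °C in half-hour, one-degree steps. Note where intensity jumps and how long it takes to level off. Refold with 15 minutes at 67 °C, just those steps and dwells, then fast cooling to 4 °C. This is not established for every design, and scattering also detects aggregates, so verify single blocks by gel and imaging before calibrating.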